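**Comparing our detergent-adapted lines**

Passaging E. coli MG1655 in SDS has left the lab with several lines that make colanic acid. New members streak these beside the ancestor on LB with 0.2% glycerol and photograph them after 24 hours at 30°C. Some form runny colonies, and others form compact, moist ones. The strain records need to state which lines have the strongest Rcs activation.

1. Enter "undetermined" if you have only photographs. Runniness can mainly reflect released polymer, so a compact line with anchored capsule may be far more activated.

2. Grow broth cultures under the plate conditions. Collect exponential and stationary samples, because rankings can shift.

3. Test pelleting with 1 ml at 3,300 × g for 10 minutes, dividing mid-depth turbidity by its starting value. Keep cloudy supernatants, because they may hold encapsulated cells. Rule out viscosity by confirming that resistance survives dilution and added ancestor cells pellet.

4. Rank by RT-qPCR of *wza* and *rprA*, relative to 16S rRNA and then the ancestor, since both respond to Rcs.

5. Assay fucose in polymer purified from boiled whole culture and from the clear top of an unboiled aliquot spun at 15,000 × g for 30 minutes. The second divided by the first measures shedding. Avoid filters, which trap polymer.

6. Delete *wcaJ* to confirm that slime and poor pelleting both require capsule.

7. Measure every line, because the evidence is sparse and compact colonies need not mean stronger activation.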